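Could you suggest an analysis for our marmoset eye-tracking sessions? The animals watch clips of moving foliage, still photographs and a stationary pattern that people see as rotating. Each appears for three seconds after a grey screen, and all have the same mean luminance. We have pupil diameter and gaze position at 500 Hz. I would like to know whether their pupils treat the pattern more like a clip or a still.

Each trace combines a reaction to the screen's change in light with a reaction to the particular image, and these overlap in time. In humans, categories can separate by about 350-500 ms, with illusions causing a brief constriction. Skipping the first second as light reflex could therefore leave only a recovery that resembles the dilation to a clip.

Subtract each trial's prestimulus diameter and average from 0 to 3 seconds in every condition. Make that your main score. Then fit diameter = a + b × time where the traces first separate, and compare b within animals. A negative value indicates constriction. The human interval, roughly 400-650 ms, rests on limited evidence, so establish yours from pilot recordings.

Plot complete traces, add prespecified means before and after two seconds, and report whether omitting the first second alters your answer.

Also show a rearranged pattern that people see as still, matched for luminance, colour, shapes, contrast and spatial frequency. Marmosets cannot give you motion ratings, so describe any dip as stimulus-specific without concluding that they see rotation.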